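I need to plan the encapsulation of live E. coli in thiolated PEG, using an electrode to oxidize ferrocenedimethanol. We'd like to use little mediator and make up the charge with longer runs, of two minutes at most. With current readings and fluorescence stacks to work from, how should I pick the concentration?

I have to pick it by what survives rinsing, because the same charge can leave very different amounts of cell-laden gel. On this timescale, 0.5–2 mM carries current yet holds few bacteria, while 5 mM works well. Why is still unresolved.

I'll begin at 5 mM and run any lower candidate to the same charge, with our cells and an unchanged loading delay. Then I'll rinse and compare thickness and cell signal by confocal. If they match, I keep the candidate. If trapping is poor, I increase concentration instead of duration.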